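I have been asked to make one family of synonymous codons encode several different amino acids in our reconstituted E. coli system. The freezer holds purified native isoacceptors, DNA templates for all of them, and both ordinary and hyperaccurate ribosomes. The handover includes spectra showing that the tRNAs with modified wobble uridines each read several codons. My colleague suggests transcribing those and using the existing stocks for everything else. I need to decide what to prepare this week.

That suggestion would save work, but what would each new transcript be up against? Its rivals would be fully modified tRNAs, which probably engage EF-Tu and the ribosome better. A native that holds its own codon beautifully could also take the transcript's codon despite a mismatch.

Could the hyperaccurate ribosomes rescue it? They would stop a wobble G from reading an A-ending codon, but a wobble C would still get through. I need evenly matched competitors, so I will transcribe the whole family. I will use those ribosomes too, because even a transcript can invade on ordinary ones.

Before committing to assignments, I will load each tRNA with a distinct isotopologue and confirm equal charged amounts. Each codon gets its own reporter, run with about 5 µM of each tRNA for 30 minutes at 37 °C, without that free amino acid or its synthetase. After subtracting isotope overlap, I will divide each peak by the total and give the codon to the winner. Support beyond leucine and valine is lacking, so those shares must decide.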